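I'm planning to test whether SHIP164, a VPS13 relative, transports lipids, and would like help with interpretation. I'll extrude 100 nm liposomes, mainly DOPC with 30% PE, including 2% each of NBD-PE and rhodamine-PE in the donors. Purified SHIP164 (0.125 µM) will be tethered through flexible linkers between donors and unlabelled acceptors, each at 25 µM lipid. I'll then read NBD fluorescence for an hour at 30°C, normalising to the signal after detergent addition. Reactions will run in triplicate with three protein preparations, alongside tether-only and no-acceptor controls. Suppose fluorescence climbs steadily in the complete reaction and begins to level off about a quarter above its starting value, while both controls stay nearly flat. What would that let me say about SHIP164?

I start with an NBD-PE molecule, quenched by rhodamine in a donor. To brighten, it could enter the protein, move into an acceptor, or be diluted when membranes merge. The protein is a small sink, since even a few tens of lipids per molecule would hold only a few micromolar, mostly unlabelled. The flat no-acceptor control also argues against extraction or donor disruption as the source of the signal.

If the dyes reach acceptors, equal lipid amounts allow their density to fall from 2% to 1% at most. Transfer should reach mainly the outer leaflet, leaving roughly half the dye behind and still quenched. I would roughly expect a rise of a few tens of percent, far below the detergent value, so a plateau a quarter above baseline fits well.

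Could fusion give the same curve? It would also need acceptors, and partial fusion could match that amplitude. However, roughly a quarter to a half of the donors would have to fuse once. These 100 nm, PC-rich vesicles are fairly stable despite their PE, flexible linkers supply little force to merge them, and the tether-only control shows that proximity is insufficient. SHIP164 would have to be an effective fusogen itself, whereas its kinship with VPS13 already gives it a plausible route for moving lipids. I think fusion is much less likely. I can check by adding dithionite at the end, because outer-leaflet transfer should leave the protected inner-leaflet signal like that of the controls, while full fusion would brighten it. That check would not exclude hemifusion.

I would read the result as good evidence that SHIP164 transfers phospholipids, specifically labelled PE, between tethered membranes in vitro, with the plateau probably reflecting equilibration of the accessible pool. It would not establish natural lipid preference, net directional transport, or a bridge versus shuttle mechanism.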